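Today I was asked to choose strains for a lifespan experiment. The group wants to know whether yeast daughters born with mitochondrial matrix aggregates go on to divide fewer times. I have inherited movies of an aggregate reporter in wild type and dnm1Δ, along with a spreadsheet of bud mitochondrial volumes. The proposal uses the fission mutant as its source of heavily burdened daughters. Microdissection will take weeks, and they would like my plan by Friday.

I should get those daughters from dnm1Δ fzo1Δ, and verify their burden before anyone dissects. With only DNM1 gone, fusion turns the mitochondria into nets that concentrate aggregates. Those mothers may retain them better than wild type does, so our supposedly burdened daughters could be the cleanest on the plate. The volume spreadsheet cannot fix that, since aggregates are not spread in proportion to volume. Removing Fzo1 as well keeps the mitochondria tubular.

I also want dnm1Δ mgm1Δ. Its matrix is thought to be discontinuous, which should stop most of the remaining clustering and give the highest inheritance. The single mutant stays only as my morphology control.

For construction, DNM1 has to go first, or I will get fragments and lose mitochondrial DNA. The inducible reporter goes in last. Then I will take mitochondrial marker frames every ten seconds to confirm tubules that never divide.

Constitutive expression would leave just one or two bodies, so I will induce for 90 minutes and watch individual cells for at least another 90. I need aggregate counts, mean distance from their centroid, and whether each lies in a net or tubule. Next I will score the share of buds receiving anything, in 150–300 cells per strain, and repeat the comparison at matched initial counts.

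Could drift alone gather them? I will compare clustering times with t = x²/(2D), using their spacing x and their diffusion coefficient D relative to the mitochondrion.

If the double mutants cluster slowly and transmit more, we can proceed. I need to see that myself, because the expectation comes from one protein in one background. Even then, both strains lack fusion, and Mgm1 shapes cristae, so a shorter life might have other causes. I will therefore compare daughters with and without aggregates within each strain.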